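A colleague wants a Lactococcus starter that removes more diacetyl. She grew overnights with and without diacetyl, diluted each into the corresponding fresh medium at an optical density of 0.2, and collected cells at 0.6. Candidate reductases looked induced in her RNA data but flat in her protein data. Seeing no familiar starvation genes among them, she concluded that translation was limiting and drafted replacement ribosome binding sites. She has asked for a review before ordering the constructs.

Hold the order, because these data do not yet show poor translation. A third of the harvested biomass, 0.2/0.6, came from the overnights, along with its stable proteins.

The untreated overnight is the one to suspect. Its own fermentation products may have induced these reductases, while the treated overnight cleared the diacetyl and relaxed. The control could thus have started with more enzyme, leaving the treated cells merely catching up. Matching the media does not prevent this reversal, and it need not involve starvation genes.

Measure the reductases in each inoculum separately. Express the treated and control levels, T and C, relative to steadily growing controls. With inherited fraction f and a constant mRNA ratio r, the expected protein ratio is [fT + (1 − f)r] / [fC + (1 − f)]. If that matches the observed ratio, no translation defect is needed.

Carryover is only a hypothesis here, so repeat the comparison with precultures kept exponential for about eight doublings, maintaining diacetyl exposure in the treated line. Reconsider the constructs if the gap survives.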